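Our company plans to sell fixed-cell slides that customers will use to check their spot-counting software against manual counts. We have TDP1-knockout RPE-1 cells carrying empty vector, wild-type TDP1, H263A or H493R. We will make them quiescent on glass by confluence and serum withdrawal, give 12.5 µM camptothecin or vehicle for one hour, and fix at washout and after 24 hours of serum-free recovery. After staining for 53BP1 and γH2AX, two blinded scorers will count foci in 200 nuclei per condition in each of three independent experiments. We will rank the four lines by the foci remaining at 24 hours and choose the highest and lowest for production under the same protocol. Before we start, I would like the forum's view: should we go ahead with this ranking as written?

The main doubt is whether camptothecin will produce foci at all, since its familiar double-strand breaks arise at replication forks and your cells will be quiescent. However, trapped topoisomerase I also causes transcription-dependent breaks, which TDP1 helps to prevent and repair, and 12.5 µM is a suitable dose for that route. Quiescence also removes most of the dense S-phase γH2AX that would frustrate counting.

Could all four lines be back at baseline by 24 hours? Backup pathways may clear much of the damage in the empty-vector line, but the mutants need not behave as nulls. H263A lacks the catalytic nucleophile, whereas H493R can attack the lesion and become covalently trapped on the DNA itself, potentially obstructing repair. That makes a lasting difference plausible, and your washout and vehicle samples will distinguish poor induction from complete recovery.

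Unequal expression, unequal initial damage or loss of damaged cells could each alter the order. Those would matter if you were claiming repair rates, but your customers need countable spots with reliable manual counts, whatever their cause. For the same reason, raw foci remaining is the right measure, with no need to normalize to washout.

Finally, a ranking can fail to carry over into production if conditions change or the extremes were chosen on noise. You are keeping the same protocol, and three independent experiments with two blinded scorers should show whether the gap is reproducible. If two lines nearly tie at either end, either would serve.

Yes, go ahead as written. I expect wild-type TDP1 to be lowest and H493R probably highest. I am fairly confident that you will get a usable high and low pair, and less sure of the order among the three defective lines, which your experiment will settle.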